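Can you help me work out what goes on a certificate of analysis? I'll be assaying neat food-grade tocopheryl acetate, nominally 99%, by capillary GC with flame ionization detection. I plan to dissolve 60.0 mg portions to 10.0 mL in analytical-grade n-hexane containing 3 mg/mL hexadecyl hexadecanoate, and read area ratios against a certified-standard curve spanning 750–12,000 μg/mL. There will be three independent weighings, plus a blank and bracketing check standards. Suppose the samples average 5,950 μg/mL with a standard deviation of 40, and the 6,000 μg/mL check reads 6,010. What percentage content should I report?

I first ask whether anything besides tocopheryl acetate could add to its peak. Hexane and its volatile impurities elute far earlier, and hexadecyl hexadecanoate is an established internal standard that separates from it. A 1% bias would require about 60 μg/mL of coeluting material, far more than I would expect from analytical-grade solvent, glassware or septa, and the blank would reveal it. The neat sample brings no food matrix, and its usual related tocopherols should resolve on a capillary column.

Could handling change the material? The acetate protects the oxidation-prone phenol, tolerates GC temperatures and has no reason to react with hexane or the wax ester. Hexane evaporation after preparation concentrates analyte and internal standard together, preserving their ratio. The check reads only 0.17% high, which argues against meaningful drift and is smaller than the sample scatter, so I wouldn't correct for it.

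Since 60.0 mg in 10.0 mL is 6,000 μg/mL, the content is 5,950 divided by 6,000. I would report 99.2% w/w tocopheryl acetate, as is, by GC-FID, with a standard deviation of 0.7 percentage points from three weighings.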